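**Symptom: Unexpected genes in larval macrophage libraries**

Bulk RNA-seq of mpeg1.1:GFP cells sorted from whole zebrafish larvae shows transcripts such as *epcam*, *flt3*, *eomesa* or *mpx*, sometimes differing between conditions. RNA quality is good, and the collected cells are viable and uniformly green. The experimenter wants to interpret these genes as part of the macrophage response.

**Likely cause:** These genes mark metaphocytes, dendritic-like cells, NK-like cells and neutrophils, respectively. Each can express *mpeg1.1*, even at 5 dpf, so stricter GFP or autofluorescence gating cannot isolate macrophages.

**Fix:** Repeat the sort, requiring a second macrophage reporter such as red *mfap4* and excluding labeled neutrophils where possible.

**Check:** This approach needs testing in your line. Verify marker depletion by qPCR, especially *flt3*, and count remaining contaminants by in situ hybridization. Until identity is independently supported, report the data as profiles of mpeg1.1-positive cells.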